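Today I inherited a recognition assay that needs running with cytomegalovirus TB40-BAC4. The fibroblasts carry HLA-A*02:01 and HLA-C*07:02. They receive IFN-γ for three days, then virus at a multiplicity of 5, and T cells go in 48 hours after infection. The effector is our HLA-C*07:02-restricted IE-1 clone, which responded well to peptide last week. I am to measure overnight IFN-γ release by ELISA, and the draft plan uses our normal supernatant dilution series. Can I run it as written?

I would hesitate over this virus and schedule if I were measuring pp65 through HLA-A*02:01. That response can sit at background when T cells arrive at 48 hours, despite IFN-γ pretreatment and the absence of US2, US3 and US6. Strong AD169 results are a poor guide there, probably because AD169's abundant pp65 hides the allotype's sensitivity to US11.

My clone, however, sees IE-1 through HLA-C*07:02. That allotype largely resists US11, the only classical immunoevasin this virus retains. The fibroblasts also carry A*02:01, but the clone does not use it. I can reasonably expect a response and will keep the plan.

1. I'll treat the fibroblasts with 300 U/mL IFN-γ for 72 hours, then infect as scheduled.
2. I'll prepare uninfected and peptide-loaded targets from the same treated batch, and keep a spare infected well for IE-1 staining.
3. At 48 hours I'll wash thoroughly, so that added cytokine does not reach the ELISA, and add the clone to triplicate wells.
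4. Next morning I'll run our normal dilution series, take readings within the standard curve and multiply by their dilution factors.
5. I'll report concentrations along with (infected − uninfected) / (peptide-loaded − uninfected).

A clear rise above uninfected wells will mean that the clone recognizes the infected fibroblasts. If only the peptide wells respond, I'll look at the stained well first to see whether infection worked. If the peptide wells fail too, I'll check the T cells and the ELISA reagents.

Recognition of clinical-like strains varies among laboratories, so this first run will also confirm the signal's size in our hands. I would not extend my expectation to every HLA-C allotype. For this clone, though, there is no reason to move the time point or hold up the work for a separate pilot.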